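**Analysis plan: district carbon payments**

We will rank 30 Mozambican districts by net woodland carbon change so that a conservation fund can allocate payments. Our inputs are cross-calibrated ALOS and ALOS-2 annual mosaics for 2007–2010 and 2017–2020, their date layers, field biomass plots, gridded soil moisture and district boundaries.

Before ranking, we will screen for satellite-path stripes, which could reward a district for its acquisition dates. Moisture regression may leave these, probably partly because the provider has already adjusted the imagery. We will therefore map change for all 16 early–late year pairs and mask path combinations that are outliers within windows several paths wide. Each year's weight in its period's composite will equal its surviving pairs at that pixel. District totals will come from these composites, and we will release rankings only after checking their sensitivity to the screening thresholds.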